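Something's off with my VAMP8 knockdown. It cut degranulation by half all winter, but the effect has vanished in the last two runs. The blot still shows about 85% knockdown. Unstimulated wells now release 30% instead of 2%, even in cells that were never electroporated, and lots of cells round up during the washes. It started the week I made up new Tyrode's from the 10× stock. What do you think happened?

The new Tyrode's is very likely wrong, and it is damaging or activating your cells. Release of 30% in cells that were never electroporated, with the knockdown intact, points to the assay conditions. Leakage from injured cells does not need VAMP8, so it can bury your effect.

My first suspect is osmolality, from a dilution error or a stock that has precipitated. Next is pH, which needs setting after dilution and drifts upward in bicarbonate buffer left in air. Third is a missed or miscalculated supplement, since 10× stocks often omit calcium, magnesium, glucose and BSA. Missing divalent cations would explain the rounding, though less readily the high release.

Measure the suspect bottle, expecting roughly 280 to 310 mOsm/kg and pH 7.4 at 37°C, and inspect the stock for crystals or cloudiness. Then remake the buffer from powders or borrow a working batch. Follow your winter recipe, which will probably be close to 135 mM NaCl, 5 mM KCl, 1.8 mM calcium chloride, 1 mM magnesium chloride, 5.6 mM glucose, 20 mM HEPES and 0.1% BSA. Add the calcium near final volume to avoid precipitation.

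Before spending more knockdown cells, run untreated cells with and without stimulus in the suspect buffer, a fresh dilution of the stock, and the independent batch. If only the suspect buffer fails, that preparation was at fault. If both stock-derived buffers fail, discard the stock. Measuring LDH in the supernatants will distinguish leakage from real secretion. Should all three fail, try different water and BSA, then thaw an early vial and test for mycoplasma.

Repeat the knockdown once basal release is below about 5% and stimulated release is back at winter levels, and I would expect your effect to return. Record the last two runs as failed on their controls, because subtracting that background will not rescue them.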